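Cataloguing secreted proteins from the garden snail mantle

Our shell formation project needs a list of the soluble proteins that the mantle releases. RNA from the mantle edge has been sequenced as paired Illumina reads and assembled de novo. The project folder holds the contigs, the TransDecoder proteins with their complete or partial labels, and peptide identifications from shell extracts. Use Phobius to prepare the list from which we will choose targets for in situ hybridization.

Every N-terminus in this folder was chosen by TransDecoder, and none has been verified. When it begins translating too early, a signal peptide is displaced inward and Phobius can score it as a transmembrane helix. Filtering straight away would therefore cost us real shell proteins. Steps 3 and 4 are what recover them.

1. Submit all ORFs to Phobius. A 5′-partial entry may be a whole protein preceded by translated UTR, and a complete entry may begin at the wrong methionine.
2. Collect entries without a signal peptide whose first helix starts by about residue 70. These helices could be displaced signal peptides.
3. Make the nearest methionine upstream of the helix the new first residue, and write down what you removed. Looking upstream preserves the hydrophobic core. If no methionine is available, enter "unresolved".
4. Repeat Phobius on the edited entries. Keep an edit only if it produces a signal peptide, because otherwise nothing supports it.
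5. Combine the rescues, permanently flagged, with the initial positives. Now exclude proteins that retain a helix, since we want soluble ones.
6. Examine each rescue, because a shortened membrane anchor can imitate a signal peptide. Mollusc homologs should begin near the revised start, the removed piece should be unconserved, and a second predictor should confirm cleavage. Shell peptides matching the removed piece favor the original start. Be especially wary of entries with no homologs.
7. Graph the proportion rescued by original helix position. The limit of 70 has not been validated, so raise it if the proportion is still high there.
8. Report R / (R + P), where R counts rescues and P counts initial positives. No established recovery rate exists, so this is our own estimate of the loss from a single pass.

State in the catalogue that it omits proteins whose signal peptides were not assembled and proteins secreted without one.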